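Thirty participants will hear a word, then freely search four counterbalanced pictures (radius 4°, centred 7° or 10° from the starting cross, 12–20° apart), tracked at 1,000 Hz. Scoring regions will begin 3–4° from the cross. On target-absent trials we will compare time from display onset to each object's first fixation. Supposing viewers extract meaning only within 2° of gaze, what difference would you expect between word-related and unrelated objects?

Let's draw a 2° circle around gaze. From the cross, the nearest picture edges are 3° or 6° away, so no meaning is available to guide the first saccade.

Could we get a preview from a later fixation before the object is scored? Neighbouring pictures have at least 4° between their edges, so looking at one won't reveal another. For the farther pictures, scoring starts 2–3° before the edge, so an approach from the centre is scored by the time meaning becomes available. For the nearer ones, there is a narrow strip where gaze could be within 2° yet unscored. To produce an appreciable advantage, viewers would have to stop there often, identify the picture from its outer sliver, and choose accordingly. With large, widely separated pictures, most saccades should land on an object, making this a minor contribution.

We might also linger on a related object once we recognize it, but its first-fixation time is already recorded by then. That delays the unrelated objects still unvisited, so it could give them a slightly later mean without any peripheral guidance. Fixation order lets us check this.

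We should therefore expect essentially no difference in first-fixation latency, apart from that small possible dwell effect, with related objects chosen first at chance. A clear early advantage would argue against the 2° limit.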